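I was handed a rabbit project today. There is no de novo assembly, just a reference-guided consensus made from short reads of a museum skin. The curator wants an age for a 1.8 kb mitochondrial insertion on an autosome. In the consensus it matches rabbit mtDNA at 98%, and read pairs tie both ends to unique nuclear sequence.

Those pairs tell me where it sits, but the middle could have been called from mitochondrial reads. If it is really nearer 90%, I would date it about five times too young. That is only a possibility, so I need to look. I'll locate the flanks in independently built rabbit assemblies and compare every copy's identity to one doubled mitogenome. If they agree, I can date it. If ours is several points higher, or stands alone, I'll want flank-anchored amplicon sequence before giving the curator any age.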